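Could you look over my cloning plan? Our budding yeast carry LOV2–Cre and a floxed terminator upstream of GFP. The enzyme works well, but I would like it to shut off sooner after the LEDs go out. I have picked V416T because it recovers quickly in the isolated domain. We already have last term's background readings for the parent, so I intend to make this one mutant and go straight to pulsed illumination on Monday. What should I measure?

Measure dark recombination first, and expect it to rise. Recovery mutations in either direction often damage the cage, and irreversible excision lets leak accumulate throughout growth, so last term's baseline will not serve. Make several mutants, including T418S. Grow each alongside the parent for the same time, with and without light, and drop those that leak or fail to respond. Then measure shutoff in the surviving fusions, where the speedup may be far smaller than in isolated LOV2. Findings differ between labs, so check both expectations in your strain.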